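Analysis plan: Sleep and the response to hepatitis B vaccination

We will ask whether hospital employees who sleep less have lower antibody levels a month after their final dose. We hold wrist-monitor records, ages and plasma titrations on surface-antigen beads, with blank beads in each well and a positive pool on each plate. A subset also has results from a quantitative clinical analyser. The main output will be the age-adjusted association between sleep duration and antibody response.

The association depends first on how antibody response is scored. Plasma curves may flatten at heights separated by orders of magnitude. Because EC50 is measured relative to each curve's own maximum, it can make a weak responder look strong and thereby blur or distort a relationship with sleep.

We will settle the outcome before opening the sleep records.

1. We will plot all titrations together on their original scale. If their plateaus differ widely, the outcome will be the area under the blank-subtracted curve across one common log-dilution interval. We will use EC50 only if the plateaus agree.
2. We will examine the pool for plate drift and extend the dilutions if strong samples meet an instrument ceiling.
3. Since this scoring has had little testing across platforms, we will compare area and EC50 with the analyser values, using scatterplots and Spearman correlation.

We will then estimate the partial rank correlation between sleep and the outcome, controlling for age. We will not translate signal differences into fold changes in concentration, because agreement in rank does not establish proportionality.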